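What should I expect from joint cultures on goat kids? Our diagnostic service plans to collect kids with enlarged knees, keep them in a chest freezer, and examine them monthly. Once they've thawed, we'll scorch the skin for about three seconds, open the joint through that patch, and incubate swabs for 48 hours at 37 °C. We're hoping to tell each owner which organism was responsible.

Be prepared for plates with several organisms on them. You are sampling something normally sterile by way of something heavily colonised, with a very short kill step between the two. A surface can look thoroughly treated while its pits and fibres still hold living cells, and cutting gives those cells a way in.

This is a recognised difficulty with frozen and thawed piglets, where over half of joint cultures come out mixed after flame alone. The probable explanation is that hair and wrinkles protect the flora, perhaps helped by multiplication during thawing. For goats it is only a suspicion, but a kid's knee is hairy and spends time pressed into bedding. You could end up giving an owner the name of a skin resident.

Put 70% alcohol on the site before you flame. Take the dirt off beforehand, let the alcohol evaporate, move the bottle and wipes to a safe distance, and heat for 2–4 seconds. In piglets this seems to remove about half of the mixed results, on fairly weak evidence, so don't count on clean plates. Swab a normal-looking opposite joint before the enlarged one, and tally mixed cultures for both from the first batch. Frequent mixed growth in those controls would suggest that contamination is affecting your goats too.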